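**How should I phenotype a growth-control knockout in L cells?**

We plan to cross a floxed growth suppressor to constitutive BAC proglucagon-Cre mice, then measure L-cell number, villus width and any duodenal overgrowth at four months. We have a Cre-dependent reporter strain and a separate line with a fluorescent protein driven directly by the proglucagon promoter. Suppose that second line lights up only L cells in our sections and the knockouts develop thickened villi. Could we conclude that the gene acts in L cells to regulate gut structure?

**Best answer**

That conclusion would go too far. In mouse small intestine, your driver labels most L cells and also GLP-1-negative mesenchymal cells in the lamina propria, the connective tissue inside the villus. These cells are undetected at birth, sparse at day 10, often clustered by day 18 and present in adults. Your direct promoter reporter misses them. It shows current or recent expression, whereas Cre recombination is permanent and passes to daughter cells.

Here is how to proceed.

1. Breed Cre-positive and Cre-negative littermates that all carry the Cre-dependent reporter.
2. Collect duodenum at four months, matching your endpoint.
3. Stain for the reporter and GLP-1, and score the lamina propria as its own compartment. This step matters most. Reporter-positive, GLP-1-negative mesenchymal cells that appear in villus cores only with Cre show that stroma is marked.
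4. To characterise them, separate reporter co-stains with vimentin and α-smooth muscle actin are workable. Each catches only a subset, and some L cells express vimentin, so combine position, shape and hormone staining.
5. If stroma is labelled and expresses your gene, a sensible control is to see whether an epithelium-restricted driver reproduces the thickening and any change in L-cell number.

The concern is a practical one for a structural phenotype. Removing both copies of Lkb1 with this driver produces large gastroduodenal polyps, for which stromal deletion is the likely cause. That does not establish what losing your gene will do.

Why would stroma be labelled at all? The cells may descend from proglucagon-expressing epithelium through epithelial-mesenchymal transition, or from mesenchymal precursors that express Cre briefly or weakly. Both remain possible, and you do not need to choose, because either puts your floxed gene at risk in stroma. Design the study on the assumption that both compartments are targeted.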